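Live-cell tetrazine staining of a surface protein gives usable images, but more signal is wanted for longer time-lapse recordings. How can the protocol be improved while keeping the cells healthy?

Start by washing out free noncanonical amino acid more thoroughly, since it consumes the dye, and then lower the light dose. Long recordings are often limited more by bleaching than by labeling.

1. Wash three times, chase in fresh medium for 30 to 60 minutes, and rinse again before staining.
2. Start with about 1.5 µM of fresh, cell-impermeant tetrazine dye for 5 minutes, on ice to limit uptake. With BCNK, labeling can slow sharply after a minute or two, so more dye, time or warmth may add little, and more dye can harm cells. This may not hold in every system, so check signal and cell health side by side before adopting 3 to 5 µM, 10 to 20 minutes or 37 °C.
3. Choose a photostable red or far-red dye, such as sulfonated ATTO 643. H-tetrazines react faster than methyltetrazines.
4. Image in warm, buffered, phenol red-free medium with a high-NA objective, 2 × 2 binning and the longest useful frame interval. Trolox at 0.1 to 0.5 mM may slow bleaching, but avoid oxygen scavengers.
5. If the first frame is still dim, titrate the amino acid from 100 to 500 µM and increase the tRNA copy number.

To see what limits you, compare your recorded field with an unilluminated one at the end. If only the recorded field fades, reduce the light further. If both lose surface signal, suspect turnover and restain periodically, provided you aren't following a pulse-labeled pool.

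Include cells given no amino acid to confirm that the gain is specific, and check morphology and division against unstained cells.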